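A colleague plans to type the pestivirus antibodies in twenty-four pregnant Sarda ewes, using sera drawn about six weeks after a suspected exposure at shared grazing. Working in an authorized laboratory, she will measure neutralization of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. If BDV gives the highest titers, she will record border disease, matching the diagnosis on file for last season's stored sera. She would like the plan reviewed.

A neutralizing titer describes a serum's reaction with one strain, and that strain may represent its species poorly. After infection with the CSFV-related Italian ovine pestivirus, titers typically reach the thousands against genotype 2 CSFV but only the tens against genotype 1, to which Alfort/187 belongs. BDV generally outranks genotype 1, so her plan could produce a convincing but wrong diagnosis. This behavior is known for one isolate and subgenotype 2.3 test strains, in pregnant ewes some six weeks after experimental infection. Her field cases are similar enough to warrant four changes.

1. Above all, she should add Diepholz or Catalonia01, both genotype 2, for all twenty-four sera at once, along with the ovine virus if it is obtainable. Retesting only the strong Alfort/187 reactors would leave out the ewes of interest.

2. She should take every titration to endpoint and judge each genotype on its own. Titers against genotype 2 or the ovine virus that stand well clear of BDV and BVDV are grounds to suspect a CSFV-related infection.

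3. She should pass any such finding to the veterinary authority for CSFV exclusion. Ewes with the ovine virus can neutralize genotype 2 at least as well as their own virus, so the ranking will not reliably say which is present. Neither will a CSFV E2 antibody ELISA or a CSFV RT-qPCR, as both react in the ovine infection. Any placentas or fetal tissues should go for the RT-qPCR specific to the ovine virus.

4. She should retest several of last season's sera against BDV and genotype 2 at equal virus doses, with serum from a sequence-confirmed BDV infection as a control. A marked genotype 2 preference that the control lacks would suggest that the earlier diagnosis was wrong.

I recommend approving the work once genotype 2 is on the initial worksheet.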